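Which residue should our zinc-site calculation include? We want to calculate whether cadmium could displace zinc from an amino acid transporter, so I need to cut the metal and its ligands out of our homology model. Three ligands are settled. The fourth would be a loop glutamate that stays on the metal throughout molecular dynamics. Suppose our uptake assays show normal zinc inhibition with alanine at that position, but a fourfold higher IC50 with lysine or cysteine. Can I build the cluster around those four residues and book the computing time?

**Best answer:** Those data would not establish your fourth ligand, and a wrong ligand means calculating selectivity for a site that does not exist.

In cells expressing the dopamine transporter, lysine and cysteine weaken zinc potency severalfold at a loop position that tolerates alanine and probably never touches the metal. Assume your glutamate could mislead in the same way. A steady trajectory does not validate the contact, and a long loop built without a template is unreliable.

Findings vary between labs, so check your own protein. Open any zinc-bound experimental structure and measure from the glutamate's carboxylate oxygens to zinc. About 2–2.5 Å justifies including it despite the alanine result. A much larger gap directs you to closer residues.

Without a structure, the first thing to try is alanine at other candidates. Confirm surface expression and basal uptake, titrate zinc alongside wild type and a known-ligand mutant, and pursue substitutions that weaken or remove high-affinity inhibition.

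For now, leave the fourth position unassigned and postpone the booking while you identify it.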